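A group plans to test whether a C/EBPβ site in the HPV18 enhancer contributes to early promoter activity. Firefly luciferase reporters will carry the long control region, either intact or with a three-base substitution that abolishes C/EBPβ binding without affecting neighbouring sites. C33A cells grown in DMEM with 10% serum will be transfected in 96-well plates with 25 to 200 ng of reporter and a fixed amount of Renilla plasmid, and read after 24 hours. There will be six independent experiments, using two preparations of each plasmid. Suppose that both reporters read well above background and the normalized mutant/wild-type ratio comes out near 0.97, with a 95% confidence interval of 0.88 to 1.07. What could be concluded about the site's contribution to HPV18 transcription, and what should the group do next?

Your interval would put the mutant between 12% below and 7% above wild type, which argues against a large effect in this assay. Whether it says much about HPV18 depends on why the reporters behave alike.

The usual technical explanations look weak. Both signals are well above background, and six experiments with two preparations make chance or a bad plasmid batch unlikely. The substitution abolishes binding and spares neighbouring sites. Excess plasmid could titrate a scarce factor, but your dose range addresses that, provided the ratio is also flat at the lowest dose.

What remains is whether the wild-type site is being used in these cells. Destroying a site can only matter if something acts through it, and nothing you describe shows that C33A cells supply enough active C/EBPβ. They are an HPV-negative carcinoma line, whereas the virus normally transcribes in keratinocytes, where C/EBPβ abundance and isoform balance change with differentiation. Factors such as Sp1 and AP-1 could keep both reporters bright while the site sits empty, and Renilla would look normal too. This is a risk rather than an established property of your cells, but it would produce exactly this result, however many replicates you ran.

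You could therefore conclude that the site makes little net contribution to reporter activity in C33A cells under these conditions. You could not conclude that it is dispensable for HPV18 transcription. Redundancy or a need for viral chromatin would also remain possible, but those are worth pursuing only once the factor is known to be active.

I would next run the same reporter pair in primary human keratinocytes, both proliferating and calcium-differentiated, with C33A alongside. As the one precaution, confirm C/EBPβ activity in each condition using a known responsive reporter and its binding-site mutant, with knockdown to show that the response depends on C/EBPβ. A mutant effect that tracks this activity would support a context-dependent role, while another tight null despite demonstrable activity would be meaningful evidence against one in the reporter.

I am confident that the C33A result alone cannot settle the question. I lean towards an effect appearing in keratinocytes, but only modestly, and it could be in either direction.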